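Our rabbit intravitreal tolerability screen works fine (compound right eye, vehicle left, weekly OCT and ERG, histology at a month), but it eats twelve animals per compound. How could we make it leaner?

The biggest saving is to stage it. Start with three rabbits at the highest dose you need to clear, keeping your current readouts. Stop if they're clean, and add three at a lower dose only if you see toxicity, or at the same dose if it's ambiguous. Most compounds should then take three to six animals.

Set the stopping rules from your accumulated vehicle eyes, which tell you the normal ERG and OCT variation. Before switching, resample three animals at a time from past studies to see how often the verdict would have changed.

If many compounds fail, screen first for precipitation in vitreous and toxicity in explants. Keep the full twelve for development candidates, since three rabbits can easily miss occasional inflammation.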